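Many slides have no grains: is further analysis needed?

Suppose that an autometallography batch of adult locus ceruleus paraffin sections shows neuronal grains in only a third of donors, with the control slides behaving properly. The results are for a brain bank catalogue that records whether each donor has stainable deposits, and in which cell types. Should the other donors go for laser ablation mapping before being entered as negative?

No further analysis is needed. Unstained cases need mapping when the question is who carries silver, mercury or bismuth, since about half or more of them show one of these elements on ablation in this tissue. Your catalogue records stainable deposits, which autometallography shows directly. Finding metal on a map would not alter an entry, whatever the reason for the difference. With the controls working, score the slides as usual, note the cell types containing grains, and enter the remaining donors as having no stainable deposits.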